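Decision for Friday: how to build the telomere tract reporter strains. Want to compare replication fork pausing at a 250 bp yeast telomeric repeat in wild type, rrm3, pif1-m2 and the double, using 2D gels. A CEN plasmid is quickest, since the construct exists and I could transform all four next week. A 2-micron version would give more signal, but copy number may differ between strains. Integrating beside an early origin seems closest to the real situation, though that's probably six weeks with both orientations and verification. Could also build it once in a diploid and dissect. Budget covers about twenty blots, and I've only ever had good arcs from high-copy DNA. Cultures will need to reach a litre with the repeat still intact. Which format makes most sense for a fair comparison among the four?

I would integrate the tract beside an early origin, once per orientation, in a diploid heterozygous for rrm3 and pif1-m2, and then dissect. All four genotypes inherit the same verified insertion, and you get independent spores as replicates. A CEN plasmid offers little extra signal, and differences in plasmid loss could bias the comparison. Circles carrying telomeric repeats can also fail to transform pif1-m2, possibly because Pif1 helps maintain them, so either plasmid format might leave you without two of your strains.

The main risk is detecting single-copy arcs, so test that while you build.

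1. Spend two or three blots on the intended locus in your existing wild type. Harvest a litre at about 1 to 2 × 10^7 cells/ml onto azide and frozen EDTA, prepare DNA gently, and enrich with BND cellulose if available. Alpha-factor release helps if asynchronous signal is weak.
2. Insert the tract a few kilobases from ARS305 or ARS607, so forks arrive mostly from one side. Choose a 3 to 5 kb restriction fragment that excludes the origin and puts the pause clear of the arc's apex.
3. Start with the natural telomeric orientation, with the G-rich strand as the lagging template. Keep the reverse in reserve, since your budget will not replicate both properly.
4. Genotype pif1-m2 by sequencing, freeze spores promptly, and grow each litre from a fresh, checked colony. Confirm tract length in the harvested DNA before committing it to a 2D gel.
5. Use twelve blots for three replicates of each genotype, leaving about five for repeats and a no-tract control in rrm3, which pauses at many natural sites. Quantify the pause relative to the whole Y arc.

If the pilot gives no usable arcs even with enrichment and synchrony, fall back on the 2-micron version, provided it transforms pif1-m2 and the double. Normalizing to the arc handles much of the copy number difference, but check for rearrangements and use a cir0-compatible, Flp-deficient design if recombinant forms confuse the pattern. The CEN construct is worthwhile mainly as a quick check next week. Your repeat may be tolerated, so transform all four strains with it and with the empty vector, and if the double mutant gives colonies, check that the repeat survives a litre of growth.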